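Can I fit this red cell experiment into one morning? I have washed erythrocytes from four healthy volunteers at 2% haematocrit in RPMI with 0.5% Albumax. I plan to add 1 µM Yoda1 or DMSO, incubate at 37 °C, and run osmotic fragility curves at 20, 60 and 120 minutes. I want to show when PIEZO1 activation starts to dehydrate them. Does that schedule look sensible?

**Best answer:** Sample at 0.5, 3, 6 and 24 hours instead, each with the same donor's DMSO control. In RPMI/Albumax, this dose needs about 6 hours to dehydrate cells detectably, so your morning's curves would probably all overlap vehicle. The likely reason is that RPMI's low calcium limits Gardos channel activation.

Also treat an aliquot for 30 minutes in saline containing 2 mM calcium. Its curve should shift toward lower tonicity, showing that the drug works. Evidence for the exact onset is thin, so bracket it in a pilot.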